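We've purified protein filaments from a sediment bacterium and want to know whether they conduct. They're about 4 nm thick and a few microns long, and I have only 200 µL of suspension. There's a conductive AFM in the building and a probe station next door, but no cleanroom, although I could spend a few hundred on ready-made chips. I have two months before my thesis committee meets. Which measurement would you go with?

I'd use the probe station with ready-made interdigitated gold electrodes. This tests conduction along the filaments over microns, takes only a few microlitres per chip and is realistic in two months. Buy several chips on glass or oxidised silicon with the smallest gaps you can afford, ideally 2–5 µm. Overlapping filaments can bridge gaps longer than themselves.

- Measure every chip clean and empty first, to establish its leakage.
- Exchange about 50 µL into ultrapure water or dilute ammonium acetate in a microdialysis cup, because residual salt is the likeliest false positive. Keep the rest in reserve.
- Deposit 2 µL, let it dry, rinse gently and dry again. Repeat if coverage is sparse.
- Sweep slowly over ±0.2 V, extending to ±1 V on dry samples if needed. You'll want a source meter that resolves picoamps.
- Hold a fixed bias for several minutes, in room air and then dry nitrogen. Steady current that survives drying supports electronic conduction, whereas decay, large hysteresis and strong humidity dependence suggest ions.
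- Run the final dialysis buffer as a blank, and ideally a nonconducting protein too. Aim for three chips with filaments.
- Image the gaps by tapping AFM to confirm that filaments bridge them, especially before believing a negative result.

Report conductance relative to the blanks, since two-terminal measurements include contact resistance and the network's cross-section is uncertain.

Conductive AFM is the better choice if you have too few filaments to bridge the gaps or need single-filament evidence. Deposit them across a gold electrode edge on an insulator, locate them in tapping mode, and take curves at 1–5 nN at several distances from the edge. Pressing on filaments lying on graphite is easier, but only tests conduction across their 4 nm thickness, where leakage from tip to graphite can make even an insulator seem to conduct. This varies between labs, so trust such curves only if insulating and conducting references of the same height are clearly distinguishable on your setup.

Order the chips now and practise with buffer. If you have nothing convincing by week four, switch to the AFM with the electrode edge.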